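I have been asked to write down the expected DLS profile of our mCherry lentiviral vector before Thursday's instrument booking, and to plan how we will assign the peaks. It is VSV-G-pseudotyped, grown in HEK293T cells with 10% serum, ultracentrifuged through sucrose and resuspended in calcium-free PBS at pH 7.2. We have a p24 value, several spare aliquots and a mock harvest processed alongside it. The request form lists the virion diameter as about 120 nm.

My first impulse is to copy 120 nm, but that describes one virion, and I need to predict its state in this buffer. Purification has removed most of the serum protein that keeps these particles apart. They can self-aggregate even at neutral pH without calcium, so I predict a main peak near 400-500 nm, with some free particles. Diluting in PBS is unlikely to undo that.

First I will measure vector, diluent and mock at fixed attenuation and measurement position, comparing correlation curves as well as histograms. I will filter only the buffer, since filtering the sample could remove what I am looking for.

Next I will calculate R = aggregate peak intensity / free-virus peak intensity. Large objects scatter disproportionately, so R does not count particles.

The key experiment is a serum titration. I will try zero, 1%, 3% and 10% serum on neat, threefold diluted and tenfold diluted vector, allowing for residual serum and holding pH below 7.4. Serum per virion is what matters, so dilute vector should disperse most readily. I expect R to fall well below one, with signal moving to 60-100 nm and free protein appearing near 10 nm.

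Serum's own scattering, including particles near 60 nm, also lowers R. I will therefore put separate test aliquots through a 0.2 µm filter. A dispersed sample should keep its signal, while a clustered one should lose its large peak and perhaps half its p24. I will also check that anti-VSV-G antibody and magnetic beads remove the large peak before anyone calls it debris.

Should a 200 nm peak replace the protein peak, I will suspect serum, calcium and rising pH, then test prevention with EDTA alongside virus-free medium.

These sizes come from one laboratory, so my prediction stays approximate until the titration supports it. Clustering would not by itself mean that the stock is inactive.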